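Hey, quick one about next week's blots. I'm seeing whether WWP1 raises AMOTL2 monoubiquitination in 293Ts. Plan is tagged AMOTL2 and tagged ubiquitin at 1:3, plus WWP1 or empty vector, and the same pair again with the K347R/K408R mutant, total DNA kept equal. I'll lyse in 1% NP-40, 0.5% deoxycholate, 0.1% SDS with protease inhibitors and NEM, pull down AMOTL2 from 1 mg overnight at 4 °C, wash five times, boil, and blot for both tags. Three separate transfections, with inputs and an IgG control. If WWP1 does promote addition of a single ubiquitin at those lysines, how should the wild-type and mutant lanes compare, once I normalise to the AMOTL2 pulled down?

Once ubiquitin is on AMOTL2, it has a good chance of reaching your blot. A single ubiquitin is a poor degradation signal, NEM blocks most deubiquitinases during lysis, and the isopeptide bond survives washing and boiling.

Your buffer isn't fully denaturing, so ubiquitinated partners, including WWP1 itself, could come down too. To fool you, one would have to run near modified AMOTL2 and also be lost with the lysine mutant. That is unlikely, since the mutant keeps its WWP1-binding motifs and should carry much the same passengers.

Overexpressed WWP1 could also raise ubiquitination indirectly. A general bystander effect should appear with both constructs, so it wouldn't readily explain a discrete band that depends on those two lysines. Action through another ligase remains possible, but that only limits a claim of direct transfer, which would need purified proteins. It doesn't change your predicted lanes.

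For wild type, expect a ubiquitin-tag band roughly 10 kDa above unmodified AMOTL2, clearly stronger with WWP1 than with empty vector after normalisation. The mutant should give a weak or absent band with little or no increase from WWP1, and the IgG lane should be essentially blank. Some residual signal from other lysines wouldn't be surprising. The shifted form may be barely visible on the AMOTL2-tag blot because only a small fraction is modified, but include it in your total if you see it.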